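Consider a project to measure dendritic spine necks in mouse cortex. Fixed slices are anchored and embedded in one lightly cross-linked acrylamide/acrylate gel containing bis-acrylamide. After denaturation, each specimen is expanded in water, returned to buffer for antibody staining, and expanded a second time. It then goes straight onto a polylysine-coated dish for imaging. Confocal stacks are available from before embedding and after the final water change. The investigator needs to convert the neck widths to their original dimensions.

When a specimen is expanded more than once, count the polymerizations. A bis-acrylamide gel retains vinyl groups wherever a cross-linker has reacted at only one end. If another gel is polymerized inside it, the new chains can incorporate those groups, tying together networks that ought to move independently. Protocols that nest uncleaved gels therefore have reason to consume the groups between castings, using ammonium persulfate and TEMED in monomer-free water.

This specimen swells twice but is polymerized only once. Its leftover vinyl groups never meet a second growing network, so the treatment has no purpose and ordinary calibration applies.

Confirm that the water was changed until the gel stopped growing. Identify the same branch points in both sets of stacks, and register the images using rotation, translation and uniform scaling. The fitted scale is the expansion factor. Next, apply a nonrigid registration to estimate the remaining local distortion. Divide each neck width by the expansion factor for its own specimen, and report the distortion alongside the corrected widths.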